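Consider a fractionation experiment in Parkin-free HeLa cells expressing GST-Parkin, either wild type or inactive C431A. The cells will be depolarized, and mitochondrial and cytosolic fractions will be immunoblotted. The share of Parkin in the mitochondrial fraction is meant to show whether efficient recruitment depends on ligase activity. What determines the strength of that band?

The band reflects binding to phospho-ubiquitin. Active Parkin adds ubiquitin, which PINK1 phosphorylates into more binding sites. C431A adds none, so its band should be weaker. That inference holds only if nothing else boosts accumulation, and dimeric GST or oligomeric Ash does, probably by self-associating. The dead enzyme then builds up through phospho-ubiquitin binding, making catalysis seem unnecessary. HA and EGFP preserve the deficit. Therefore, fractionate cells expressing similar amounts of HA-tagged wild type or C431A after 3 hours in 10 μM valinomycin or DMSO, and compare those bands.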